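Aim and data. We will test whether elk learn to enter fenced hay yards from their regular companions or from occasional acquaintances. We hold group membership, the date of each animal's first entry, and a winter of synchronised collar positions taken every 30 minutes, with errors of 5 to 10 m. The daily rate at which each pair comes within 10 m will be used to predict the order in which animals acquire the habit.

The usual approach is to interpolate every track and treat the resulting network as an improvement throughout. However, independently smoothed tracks can hold companions beyond 10 m for entire intervals. Their rates may fall while acquaintances gain links, distorting the very contrast we are testing.

We will therefore build two networks. One will use raw fixes. The other will use individual continuous-time movement models, predicted on a common one-minute grid, with each half hour counted once if it contains a close minute.

Before analysing learning, we will compare daily rates for every pair, classifying links as gained, lost, increased or decreased within and between groups. We will also examine predicted distances at observed encounters. If companions lose contacts, both sets of rates will be reported and used in parallel learning analyses.

We will repeat this at 5 and 15 m and under alternative fits. Because performance in cohesive groups is uncertain, we will measure errors using thinned simulations of herds. Any conclusion that changes between networks will be reported as unresolved.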